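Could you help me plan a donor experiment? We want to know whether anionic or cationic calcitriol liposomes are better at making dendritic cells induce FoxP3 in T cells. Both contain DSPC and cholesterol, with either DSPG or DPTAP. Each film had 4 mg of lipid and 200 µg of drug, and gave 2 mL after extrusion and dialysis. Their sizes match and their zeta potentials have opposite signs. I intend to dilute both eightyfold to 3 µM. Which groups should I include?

Reformulate both with DOPC before using any donor cells. Your dilution assumes that all the calcitriol remains, but DSPC membranes with cholesterol keep only about 2%, with either charged lipid. You would deliver around 0.06 µM, while FoxP3 induction may need about 2.5 µM. Both arms could fail, and any difference could reflect batch loading instead of charge.

1. Substitute DOPC for DSPC and keep the other components. Expect about 60% retention, with little change in size or zeta potential. Neither measurement can confirm loading.

2. Forecast each stock as µM = 2.4 × input in µg × retained fraction / volume in mL. Your present stocks should be near 5 µM, and the new ones near 145 µM.

3. Check feasibility. At 3 µM, the DSPC stock would make up about 60% of the culture, whereas the DOPC stock would make up about 2%. Test viability at the resulting lipid dose, particularly with DPTAP.

4. Reserve samples before extrusion and after dialysis, and measure calcitriol and lipid by reversed-phase HPLC. Percent retention is 100 × final concentration / starting concentration, adjusted for volume change. Drug recovery far below lipid recovery indicates poor loading.

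5. Dilute each batch according to its own assay, and use independent batches so that one preparation cannot decide the comparison. Repeat the assay on stored material.

6. Split each donor's cells among untreated, free calcitriol, anionic loaded, cationic loaded, anionic empty and cationic empty groups. Match every empty control to its loaded partner's lipid dose.

7. Compare FoxP3 within donors at equal measured calcitriol doses.

The retention estimates and the FoxP3 dose requirement have a narrow evidence base. Assay a pilot batch and try a short dose range before committing the remaining cells.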